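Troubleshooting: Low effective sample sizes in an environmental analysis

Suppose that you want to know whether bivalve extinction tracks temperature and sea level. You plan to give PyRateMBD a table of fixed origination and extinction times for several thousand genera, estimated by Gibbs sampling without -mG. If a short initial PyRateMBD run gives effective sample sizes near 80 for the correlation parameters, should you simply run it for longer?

Yes. Large genus-level bivalve datasets do sometimes show late posterior jumps in PyRate v3, but those arise when the Gibbs sampler is combined with -mG, the option for preservation differences among lineages. PyRateMBD takes your times as fixed and does not model preservation at all. Your input was also estimated without that option, so this problem gives you no reason to rebuild it. Apply the ordinary convergence checks: inspect the traces, discard burn-in, and lengthen the run until effective sample sizes exceed 200.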